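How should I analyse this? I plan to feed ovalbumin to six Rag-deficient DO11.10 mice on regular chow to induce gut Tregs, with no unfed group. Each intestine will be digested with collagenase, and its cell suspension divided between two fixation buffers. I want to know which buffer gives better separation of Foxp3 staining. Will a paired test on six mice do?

Most people would worry about uneven digestion, but both buffers receive the same digest, so that is covered.

More interesting is that you give a stimulus to animals that may already encounter its equivalent, so some of the response may predate treatment. Even without ovalbumin, this strain's gut CD4+ cells can be proportionally richer in Tregs than wild type's, although the thymus has none and the spleen few. Cross-reactive food or microbial antigen is probably responsible. The cells depend partly on diet and pass for thymic Tregs by Helios, Neuropilin-1 and demethylation. Findings vary between labs, so check each tissue and diet if you ever want to quantify induction.

Your question, though, doesn't depend on what induced the cells. Whatever their history, the same mixture enters both tubes, so it cannot bias the comparison. You need no unfed group. Calculate a stain index for each tube and run the paired test, with the mouse as the unit.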